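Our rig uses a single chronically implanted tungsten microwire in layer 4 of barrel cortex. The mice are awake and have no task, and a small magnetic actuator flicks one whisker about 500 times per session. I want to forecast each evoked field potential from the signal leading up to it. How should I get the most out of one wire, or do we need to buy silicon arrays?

Keep the wire, since extra channels are unlikely to help. Predict from onset level and the ratio power(a to b Hz) / power(1 to 50 Hz) over the previous two seconds, and put your effort into fitting that band. Whatever the electrode, waking states differ at frequencies well beyond the anesthesia-derived 1–5 Hz, which can forfeit roughly a third of the predictable variance. For each session, cross-validate several lower edges from 1 Hz and upper edges from 5 to at least 40 Hz. Then compare the winner with 1–5 Hz on untouched trials.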